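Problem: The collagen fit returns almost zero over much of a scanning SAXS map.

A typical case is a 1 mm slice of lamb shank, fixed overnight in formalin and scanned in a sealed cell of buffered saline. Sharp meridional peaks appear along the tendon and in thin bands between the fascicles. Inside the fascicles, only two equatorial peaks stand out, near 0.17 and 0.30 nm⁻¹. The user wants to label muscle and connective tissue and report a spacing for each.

Maps like this arise because the two tissues repeat in different directions. Collagen repeats along its fibrils and gives meridional peaks, while myofilaments pack side by side and give equatorial peaks. A pixel inside a fascicle holds mostly myofilaments, so its collagen signal is small.

An empty collagen fit can mislead after embedding in Technovit 9100. That process can erase the peaks of collagen that is still present, while moving the muscle peaks to about 1.4 times their native q. This slice, however, went from formalin into saline, which leaves both patterns near native. Its sharp tendon peaks agree with that. The ordinary reading is right, and the ordinary procedure applies.

1. Correct for transmission and subtract the scattering of the cell filled with saline.
2. Find the local fibre direction, and integrate sectors along it and across it.
3. Refine the muscle (1,0) and (1,1) positions on summed equatorial profiles, starting from 0.17 and 0.30 nm⁻¹.
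4. Fit two Gaussians and a background in each pixel, and convert the positions with d = 2π/q.
5. Fit the fifth and sixth collagen orders near 0.47 and 0.56 nm⁻¹, and obtain the period from D = 2πn/q, where n is the order. Leave out the third order, which can overlap the muscle signal.
6. Confirm that the muscle positions have a ratio near √3, that this scattering is perpendicular to the fibres, and that D is around 64–67 nm. A raised sixth-to-fifth intensity ratio would suggest that part of the slice had dried.
7. Label each pixel by the peaks that rise clearly above background, allowing a mixed class where both sets do.

Report the fascicle interiors as muscle with little ordered collagen, and the tendon and bands as connective tissue. The low values need no repair.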